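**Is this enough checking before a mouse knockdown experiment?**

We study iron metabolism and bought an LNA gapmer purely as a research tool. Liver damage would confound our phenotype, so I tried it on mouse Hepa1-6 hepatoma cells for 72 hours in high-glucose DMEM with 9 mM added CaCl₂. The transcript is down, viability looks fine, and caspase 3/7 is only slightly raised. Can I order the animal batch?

**Best answer:** Hold the order. On glucose, hepatoma cells can live by glycolysis despite mitochondrial damage, so a hepatotoxic gapmer may enter, silence its target and barely register. Galactose makes them depend on their mitochondria, which can expose much clearer death and caspase activation.

Retest in glucose-free DMEM (low-glucose won't do) containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂, beside a matched glucose plate. Titrate to 2–3 µM, include one gapmer known to harm mouse liver and one known to be tolerated, and sample between days two and five. Express each background-subtracted reading relative to oligo-free wells with the same sugar and calcium.

The run counts only if untreated galactose cells remain healthy and the two controls separate. If your oligo then lowers viability or raises caspase activity with increasing dose, flag it, whatever the glucose plate says.

Support for this with gapmers is narrow, so let those controls tell you whether it works in Hepa1-6. Monitor liver enzymes in the mice regardless, since culture can miss immune-mediated injury.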